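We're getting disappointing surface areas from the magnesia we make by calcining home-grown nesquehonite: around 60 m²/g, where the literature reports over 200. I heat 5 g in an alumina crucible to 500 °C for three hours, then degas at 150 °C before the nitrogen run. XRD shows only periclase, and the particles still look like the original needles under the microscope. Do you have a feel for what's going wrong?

My best bet is sintering in the sample's own steam and CO₂. Five grams releases about 3.5 g of gas, which lingers in a crucible and coarsens the fresh MgO. The needles keep their outline regardless, so they can't tell you much.

In order of likelihood, I'd address these:

- The bed is too deep. Spread 1 g in a layer 1 to 2 mm thick under dry air or nitrogen at 100 to 200 mL/min. Ramp at 2 °C/min, pausing for an hour at 250 °C to remove most of the water.
- The hold is too long. Try one hour at 500 °C, then compare 450 °C. Check for about 71% mass loss, since XRD misses amorphous carbonate.
- The product is picking up moisture. Transfer it warm to a desiccator, measure it the same day, and degas under vacuum at 300 to 350 °C, as 150 °C won't reverse hydration.

A Scherrer estimate from your existing pattern is the quickest check. Crystallites of 25 to 30 nm match 60 m²/g and confirm coarsening, whereas about 8 nm points to inaccessible surface, so look at storage and degassing.

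If you only have a muffle furnace, use a wide dish with the vent open. Should the area stay low, wash the precursor more thoroughly, since residual sodium and chloride promote sintering, then try calcining under vacuum.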